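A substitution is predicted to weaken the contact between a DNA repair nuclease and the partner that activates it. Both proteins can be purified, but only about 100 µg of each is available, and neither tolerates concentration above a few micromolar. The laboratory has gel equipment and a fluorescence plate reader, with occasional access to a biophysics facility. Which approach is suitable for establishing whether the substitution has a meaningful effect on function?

The most suitable approach is a nuclease assay in which the activating partner is titrated against wild-type and mutant protein side by side. This tests function directly and needs little material, since 100 µg of a 100 kDa protein is 1 nmol, enough for hundreds of small reactions.

Start with 1 to 5 nM nuclease and about ten partner concentrations from 1 nM to 1 µM, in 20 µl at near-physiological salt with BSA and matched storage buffer. Measure initial rates in three independent runs, using a fluorophore and quencher substrate in the plate reader, or gels if activation requires circular DNA. Include each protein alone to reveal basal or contaminating activity.

A higher half-maximal partner concentration with the same maximum rate supports a weakened contact, whereas a lower maximum suggests impaired activation or less active protein. Unchanged basal activity argues against misfolding. Avoid testing only saturating partner, which can conceal the defect. If the mutant looks normal, repeat at the highest total salt that preserves wild-type activity, since modestly lower salt can hide an activation defect, though this may not hold for every protein pair.

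If direct binding evidence is needed, use the facility for microscale thermophoresis or biolayer interferometry, bearing in mind that affinities weaker than about 1 µM will be hard to quantify at these concentrations. Calorimetry would demand too much protein. A reproducible shift of severalfold is convincing biochemically, and complementation in cells at normal expression would establish whether it matters for repair.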